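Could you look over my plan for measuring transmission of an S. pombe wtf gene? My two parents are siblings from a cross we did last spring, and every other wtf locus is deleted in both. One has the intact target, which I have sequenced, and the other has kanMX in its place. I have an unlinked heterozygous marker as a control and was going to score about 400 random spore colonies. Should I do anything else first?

Biased counts arise when a driver kills spores that do not inherit it. That bias can shrink if gene conversion in an earlier cross turned a paralog into an antidote, which is why even sibling parents normally need their closest paralogs sequenced. Yours have no other wtf genes, so there is nothing to convert or screen.

Go ahead as planned. Report the G418-sensitive fraction with a binomial confidence interval, test it against 50%, and check that your control marker segregates evenly. With 400 colonies, expect a margin of about five percentage points.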